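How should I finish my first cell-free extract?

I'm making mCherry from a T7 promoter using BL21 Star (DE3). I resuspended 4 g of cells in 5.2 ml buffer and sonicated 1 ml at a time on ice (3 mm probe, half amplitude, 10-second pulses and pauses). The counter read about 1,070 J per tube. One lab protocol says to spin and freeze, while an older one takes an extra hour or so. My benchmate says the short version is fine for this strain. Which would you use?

Take the extra hour for this batch. Your benchmate's advice holds at about 540 J/ml, the optimum for those settings. Energy divided by volume puts you at 1,070 J/ml, where even BL21 Star loses T7 expression activity and benefits from the incubation called run-off.

Bring the lysate to 3 mM DTT and centrifuge it at 4°C for 10 minutes at 12,000 × g. Move the supernatant to a clean tube and leave it at 37°C for one hour. Centrifuge as before, then flash-freeze aliquots without disturbing the pellet.

There isn't enough evidence to promise how much you will regain, so also freeze a little before the incubation. Run three mCherry reactions with each version at 30°C for 20 hours, and divide the soluble yield of the incubated version by that of the other. You should see a value above one.

Next time, stop near 540 J per tube and use the short protocol, which usually beats rescuing an over-sonicated batch. Write the energy beside that instruction, because the shortcut depends on it.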